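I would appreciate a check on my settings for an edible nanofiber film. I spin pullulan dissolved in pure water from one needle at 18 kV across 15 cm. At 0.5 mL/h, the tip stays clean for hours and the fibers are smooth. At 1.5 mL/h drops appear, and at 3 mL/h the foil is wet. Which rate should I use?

Stay near 0.5 mL/h. Pushing far past an unstable range can help with ethyl cellulose in aqueous ethanol, where slow feeds dry at the tip and ethanol loss may solidify a fast jet. Your solvent is water alone, and your tip stays clean, so the wet foil indicates an ordinary drying limit. More flow would make it wetter. Increase from 0.5 mL/h in 0.1 mL/h steps, stop when drops or fused fibers appear, and back off one step. Confirm that setting with a full-length run and electron microscopy.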